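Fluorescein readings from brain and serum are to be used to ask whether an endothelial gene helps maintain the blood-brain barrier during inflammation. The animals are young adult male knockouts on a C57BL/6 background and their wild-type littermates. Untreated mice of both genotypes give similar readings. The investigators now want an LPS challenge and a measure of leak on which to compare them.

Start with what produces a reading. Dye in perfused brain depends on both barrier leak and the dye available in blood, so we divide tissue content by serum concentration. That ratio rises only if the challenge opens the barrier, and it exists only if the mouse survives.

With one injection, dose size controls both conditions. In C57BL/6 mice, an evening dose of 3 mg/kg tends to fail the first, while 5 mg/kg begins to fail the second. Deaths could also hide a genotype effect by removing the most susceptible mice. We therefore change the number of doses. Two smaller ones can meet both conditions, although the reason is untested.

Maintain a 12-hour light/dark cycle. Use a single O55:B5 LPS lot at 0.5 mg/mL in PBS, thawed at most twice. Under red light, one hour after lights-off, administer 2 mg/kg intraperitoneally, which works out to 4 µL/g. Administer the same volume 24 hours later. Give controls of each genotype PBS, and follow weights and humane endpoints.

After another 24 hours, inject 100 µL of sodium fluorescein (100 mg/mL) subcutaneously. Wait 45 minutes, anesthetize, take serum, perfuse with cold heparinized PBS and dissect. Homogenize each region, of mass m grams, to a volume of V microliters. Combine its supernatant, and separately serum diluted 1:200, with equal volumes of 2% trichloroacetic acid. Chill overnight, spin, dilute 1:1 in borate buffer and read concentrations T and S against standards.

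The tissue extract has been diluted fourfold and the serum 800-fold, so:

Uptake (µL/g) = (4TV/m) ÷ (800S) = TV/(200mS).

Compare the LPS-induced rise between genotypes. Because the schedule has narrow support and laboratories report conflicting outcomes, first pilot both genotypes for survival and separation from controls. Investigate lighting, timing and LPS handling if the rise is small.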